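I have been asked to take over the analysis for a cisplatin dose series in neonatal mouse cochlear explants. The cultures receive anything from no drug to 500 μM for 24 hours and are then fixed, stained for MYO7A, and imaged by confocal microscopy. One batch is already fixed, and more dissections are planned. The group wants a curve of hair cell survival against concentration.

First I need a definition of survival that holds at every dose. At 500 μM, intact hair cells can have almost undetectable MYO7A, probably because cisplatin inhibits protein synthesis. Counting positive cells could turn near-complete preservation into near-complete loss.

So I'll add phalloidin, a nuclear dye, and cleaved caspase-3 staining, and image from the bundles through the supporting cell nuclei. A bundle or cuticular plate above an intact nucleus counts as present, however dim the MYO7A. Empty positions are missing, and cells with fragmented nuclei or caspase signal are dying. Side views will keep apoptotic supporting cells out of that last tally.

The curve will show structural counts per 100 μm in matched regions, with MYO7A intensity plotted separately. Marker and structural counts should agree in controls, and about 100 μM should produce real loss.

I also want parallel explants given 24 drug-free hours. Staining should return almost fully while structural counts hold steady. That would confirm temporary fading, though it wouldn't establish function or lasting survival.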